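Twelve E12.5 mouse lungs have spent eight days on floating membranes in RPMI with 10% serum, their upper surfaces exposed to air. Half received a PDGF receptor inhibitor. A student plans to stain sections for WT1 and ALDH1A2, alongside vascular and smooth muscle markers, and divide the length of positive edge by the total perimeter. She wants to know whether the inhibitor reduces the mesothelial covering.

An edge stains specifically only if cells are present, express the marker and are successfully detected. Ignoring signal from other cells, we can write:

Stained fraction ≈ true coverage × fraction expressing × detection efficiency.

The student's ratio measures coverage only when the last two factors approach one.

Detection can be checked by staining identically processed, uncultured E14.5 lung in the same run.

Expression is the weak link. After a week of such culture, WT1 and ALDH1A2 are unreliable even without inhibitor. Neither combining them nor choosing the upper surface secures that factor. Vessels illustrate the distinction, since KDR can fail where EMCN still reveals endothelium.

It follows that each marker must first label its expected structure across independent day-eight controls. EMCN, ACTA2, TAGLN and POSTN are likely to qualify. Unless the mesothelial markers do, she should omit the ratio, record "not assessable" and count no defect. Blinded controls should then score as normal.

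The evidence is sparse and qualitative, so no correction factor exists. Measuring coverage would need something independent, such as a validated lineage label.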